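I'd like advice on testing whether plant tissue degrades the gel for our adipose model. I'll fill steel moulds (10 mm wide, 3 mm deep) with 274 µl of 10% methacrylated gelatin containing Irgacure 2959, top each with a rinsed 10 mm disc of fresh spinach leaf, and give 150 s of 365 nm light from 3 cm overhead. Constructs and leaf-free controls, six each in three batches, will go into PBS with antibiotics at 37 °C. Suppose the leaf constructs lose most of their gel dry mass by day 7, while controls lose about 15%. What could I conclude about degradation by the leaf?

You couldn't conclude that the leaf degrades the gel. The likelier explanation is that the gel beneath it never cured properly.

Your 10 mm disc covers the whole 10 mm mould, so it sits between the lamp and the gelatin, and the steel admits no light from the sides. Fresh spinach absorbs strongly at 365 nm through its flavonoids and chlorophyll, and probably transmits a few percent at most. Irgacure 2959 already absorbs weakly at that wavelength, so there is little dose to spare. Your controls get the full 150 seconds, while the covered gels get roughly the equivalent of a few seconds.

This is easy to miss because 10% methacrylated gelatin can set physically at room temperature and look solid on demoulding. At 37 °C, the uncrosslinked material melts and washes out, giving just the mass loss you describe. Running three batches would simply reproduce the shading three times.

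Instead, cure all the gels uncovered and then add the leaf. If it must be bonded in, place it at the bottom so that light reaches the gel first. Measure gel dry mass after 24 hours at 37 °C to establish that both groups have a similar soluble fraction, and follow further loss from that baseline. Include a heat-killed leaf group too. Extra loss with fresh leaf alone, from equally cured gels, would then support degradation by leaf enzymes.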